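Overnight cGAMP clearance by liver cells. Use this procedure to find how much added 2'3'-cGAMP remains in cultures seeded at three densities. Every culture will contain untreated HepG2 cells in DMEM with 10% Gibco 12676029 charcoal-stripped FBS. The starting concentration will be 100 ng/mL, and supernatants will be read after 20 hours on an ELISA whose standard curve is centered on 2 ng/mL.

Expecting loss in this serum misleads when ENPP1 is absent or blocked, as with parental MC38 cells. Untreated HepG2 cells have active ENPP1, so plan for degradation as usual.

1. Sample at time zero, because loss is measured against that value.
2. Incubate cell-free wells with and without serum alongside, so that background loss isn't credited to cells.
3. Dilute starting and cell-free samples 1:50 to aim for the curve's center.
4. Run final culture samples at 1:50, 1:10 and 1:2, since depleted samples need less dilution. Report the dilution that reads within range.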